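A hasty reader might take the best-scoring classification of neural responses as a full inventory of the variables they encode. It tends to fall short, probably partly because similar variables yield groups that merge. More generally, one detected entity may conceal several real ones.

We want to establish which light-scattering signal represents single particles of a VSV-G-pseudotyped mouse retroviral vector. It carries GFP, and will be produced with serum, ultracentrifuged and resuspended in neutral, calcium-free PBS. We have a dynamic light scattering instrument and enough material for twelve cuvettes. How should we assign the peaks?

Assignment requires knowing how many units each object contains. Where neighbours go unresolved, their combined bulk is attributed to one. Virions could merge in this measurement as variables do in the classification, so choosing the tallest peak could exaggerate their diameter. Physical groups, however, can be tested by separating them.

VSV-G lentiviral vectors self-aggregate in this buffer when serum per virion is low, giving peaks near 400-500 nm. The shared envelope protein makes that a reasonable suspicion here. Measure two vector dilutions, tenfold apart, with 0%, 1% and 10% serum, below pH 7.4. Use the other six cuvettes for matching mock harvests. A cluster peak should weaken as serum per virion increases. Before assigning the smaller peak to single vector, compare it with serum's own signal in the mocks and confirm that it survives 0.2 µm filtration.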